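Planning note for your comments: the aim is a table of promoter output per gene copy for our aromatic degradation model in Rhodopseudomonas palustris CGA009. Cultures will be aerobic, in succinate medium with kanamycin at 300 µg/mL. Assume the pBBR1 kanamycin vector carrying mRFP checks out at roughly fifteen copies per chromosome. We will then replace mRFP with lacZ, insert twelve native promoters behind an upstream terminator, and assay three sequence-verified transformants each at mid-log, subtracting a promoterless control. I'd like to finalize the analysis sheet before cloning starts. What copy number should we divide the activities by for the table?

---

The figure of fifteen describes the mRFP plasmid, so the issue is whether it carries over to the lacZ constructs. The origin, host, medium and selection stay the same, which argues for similar dosage. Harvesting at mid-log limits growth phase effects, and sequencing excludes cloning errors at the outset. The upstream terminator and promoterless control deal with background transcription, although neither says anything about copy number.

What does change is the cargo. Replacing roughly 0.7 kb of mRFP with about 3 kb of lacZ enlarges a small plasmid considerably and substitutes a much larger protein. The abundance of pBBR1 is not fixed by its origin alone, and burden or transcription running into the replication region could shift it. An upstream terminator does not stop transcription leaving the far end of lacZ. Kanamycin ensures only that cells keep enough plasmid to survive, and R. palustris has appreciable intrinsic tolerance, so even 300 µg/mL cannot be assumed to hold the average at fifteen.

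A uniform shift would preserve the promoter ranking but make every absolute value in the model wrong. A shift that depends on promoter strength would distort the ranking or spacing as well. Three transformants would not expose either problem, because all three could settle at the same altered dosage. The direction and size of any change are uncertain, but the risk is substantial for a table whose whole purpose is output per copy.

The sheet should therefore have a measured copy number for each culture in place of a constant fifteen. Determine it by qPCR or digital PCR of the plasmid against a single-copy chromosomal locus, using total DNA from the same harvest as the enzyme assay, including the promoterless control. Divide each activity by its own value, then subtract the similarly normalized control.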